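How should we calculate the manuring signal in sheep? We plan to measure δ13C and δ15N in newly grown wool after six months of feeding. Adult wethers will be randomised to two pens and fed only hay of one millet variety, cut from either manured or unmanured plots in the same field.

Best answer: Suckling raises δ15N, but adults avoid that worry. The subtler risk is a second group difference entering the score, as when deeper surface liquid possibly makes one lung culture seem slower at transporting particles. In grazers, this can be C4 intake: wild C4 herbs average about 2.3‰ above C3 herbs in semi-arid northern China. Findings are mixed, so grazing studies should check the offset and subtract it in proportion to the intake difference.

Both your pens eat entirely the same C4 plant, so that difference is zero, and trophic enrichment cancels too. Simply subtract the unmanured group's mean δ15N from the manured group's mean, and report a confidence interval with each sheep counted once.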